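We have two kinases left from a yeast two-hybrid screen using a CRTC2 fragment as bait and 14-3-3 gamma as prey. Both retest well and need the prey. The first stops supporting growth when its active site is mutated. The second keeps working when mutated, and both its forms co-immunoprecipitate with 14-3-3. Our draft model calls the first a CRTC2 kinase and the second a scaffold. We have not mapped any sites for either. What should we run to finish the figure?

Put both through the same experiment before assigning either label. The second may well be a scaffold, yet phosphorylate CRTC2 too. When scaffolding suffices for growth, the mutant looks like wild type in either case, and your co-immunoprecipitation cannot separate the possibilities. Treat its catalytic role as undetermined. Likewise, needing activity in yeast does not guarantee that the first phosphorylates CRTC2 in human cells.

1. Prepare replicate human cell cultures expressing CRTC2 with each active kinase, each mutant or vector alone. Verify even expression.
2. Isolate CRTC2 by immunoprecipitation and take the ratio of phosphoprotein stain to total protein. No mapped site is needed.
3. Use recombinant 14-3-3 beads on equivalent lysates and take the ratio of bound to input CRTC2.
4. Accept either kinase as a candidate if its active form raises both ratios over mutant and vector, beyond replicate differences. Describe a missing increase as "not detected".

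If both pass, start reporter titrations with the first, provided it does not bind 14-3-3. Draw a direct phosphorylation arrow only after testing purified proteins.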